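Polyubiquitin on Legionella pneumophila vacuoles can usually be scored in intact, fixed cells with the FK1 antibody. In mouse bone marrow-derived macrophages, most wild-type vacuoles stand out against a dim cytosol, early and late in infection, while vacuoles holding translocation-defective dotA mutants do not stain. Intact staining also usually works in human U937 cells, but results differ between labs, so check your own cells. If background hides the signal, scoring those vacuoles as negative would miss real recruitment.

**How should I start?**

Start with intact cells, using wild-type and dotA infections as controls. A workable recipe for mouse macrophages is fixation in 3.7% formaldehyde for 15 minutes and permeabilization with 0.1% Triton X-100. Score at least 100 vacuoles per replicate, expecting roughly 55–80% of wild-type vacuoles to stain.

**Where is masking a concern?**

In one lab's U937 and Drosophila Kc167 cells, bright cytosol reportedly hides the signal until the vacuoles are isolated. This is a single observation with no data shown. Other labs see the signal in intact U937 cells with the same antibody, and the reason for the difference is unknown. The question remains open for Kc167 cells.

Abundant cytosolic polyubiquitin is a possible but unproven explanation for masking, and staining or imaging conditions could be responsible instead. Masking is untested for bead phagosomes. With these, or with other cells, compartments or ubiquitin antibodies, confirm that a positive control is visible before trusting a negative.

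**How do I check my cells?**

Infect with wild-type and dotA bacteria for 1–2 hours, stain intact cells, and include a secondary-only coverslip. Image everything at identical, unsaturated settings. If wild-type rings are clear and dotA is near zero, score intact cells. Otherwise, fix the assay before scoring.

**What should I fix first?**

If the secondary-only sample is bright, correct blocking or imaging. If the cytosol is dim and rings are missing, masking is unlikely, so check the antibody, permeabilization and infection.

If FK1-dependent background obscures the positive control, first try staining vacuoles isolated from a postnuclear supernatant, treating both infections alike. Isolation adds handling and may lose fragile vacuoles, so it is only an optional cross-check when intact staining works.

**When can I report a result?**

Score the preparation that clearly separates wild-type from dotA, preferring intact cells. Until one does, report recruitment as not assessable.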